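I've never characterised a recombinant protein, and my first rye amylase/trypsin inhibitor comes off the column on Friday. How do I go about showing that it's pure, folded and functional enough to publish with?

Aim for a clean gel, the right intact mass, one size exclusion peak, a circular dichroism (CD) spectrum and an inhibition curve. About 1 mg should cover everything. Book the instruments now, then work in this order.

1. On Friday, exchange into buffer without reductant, spin, and measure A280 using the calculated extinction coefficient. Keep some cold for immediate assays and snap freeze small aliquots.
2. Run 2 and 10 µg on a 15% or Tricine gel, reduced and nonreduced. Aim for 95% purity without disulfide-linked ladders.
3. Get an intact mass. Each disulfide subtracts 2 Da, and this family usually has four or five.
4. Run analytical size exclusion to exclude aggregates. Dimers can be native.
5. Record far-UV CD at 0.1 to 0.2 mg/mL in dilute phosphate. Expect helical minima near 208 and 222 nm.
6. Preincubate roughly 1 nM to 5 µM inhibitor with enzyme for 30 minutes, then measure initial rates. Include a known inhibitor and a mock purification, and report IC50 with assay conditions, ideally from three preps.

Test trypsin and both mammalian and mealworm amylases, since many family members inhibit only one. If all are negative, cleave the tag, which can block an essential N terminus. Recombinant wheat relatives can lack both activities, even from Pichia, so let steps 2 to 5 decide whether to try refolding or secretion from that host. If it looks folded, try α-glucosidase, which wheat CM3 made in human cells may inhibit, though that may not carry over to rye. Save every column fraction until you have seen the gel.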